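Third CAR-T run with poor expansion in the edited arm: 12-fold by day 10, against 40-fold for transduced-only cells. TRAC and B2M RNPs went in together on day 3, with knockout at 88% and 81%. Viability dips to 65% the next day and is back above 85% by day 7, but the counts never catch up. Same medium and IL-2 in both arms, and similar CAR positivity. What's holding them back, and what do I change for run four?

Most likely, electroporation losses are compounded by arrest from cutting two loci. Viability recovers as dead cells disappear, hiding the deficit.

1. Reduce pulse injury by trying a gentler program, minimizing time in buffer and adding warm medium promptly. Recount the next day and reseed at about one million live cells per mL.
2. Halve each RNP and use high-fidelity Cas9 to limit toxicity and off-target cutting, checking that knockout holds.
3. Try IL-7 and IL-15 at 5 to 10 ng/mL each, since TCR loss ends any continuing CD3 stimulation.

Before run four, compare small mock-pulsed, single-knockout and double-knockout arms against transduced-only cells, calculating expansion from day 4. Parallel curves mean early loss, so start with more cells. If only the double knockout stays slow, consider base editing, which also reduces translocations.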